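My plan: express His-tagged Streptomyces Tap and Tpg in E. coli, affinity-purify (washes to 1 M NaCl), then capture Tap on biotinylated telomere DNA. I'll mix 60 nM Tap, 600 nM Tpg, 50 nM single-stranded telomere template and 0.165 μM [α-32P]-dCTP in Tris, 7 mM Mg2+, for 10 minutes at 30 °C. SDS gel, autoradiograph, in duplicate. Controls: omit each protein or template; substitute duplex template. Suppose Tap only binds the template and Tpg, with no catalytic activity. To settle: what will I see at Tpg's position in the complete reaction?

For label to stay with Tpg through an SDS gel, something has to attach dCMP to it covalently. If Tap only brings Tpg and the template together, I need another catalyst in the tube. Tpg supplies the accepting hydroxyl group, and I have no good reason to expect it to nucleotidylate itself.

Could E. coli DNA polymerase I come through the purification and do the job? Autoradiography is sensitive, and a contaminant that relied on Tap to position Tpg could pass the omission controls. But it would have to survive affinity purification with 1 M NaCl washes and then use a protein hydroxyl as its primer. The DNA capture step might retain a trace of polymerase, and Tpg doesn't get that second purification, so I can't assume there is none. The chemistry is the stronger objection. Pol I extends a base-paired nucleic acid 3′ end, whereas protein priming needs an enzyme suited to its terminal protein. A trace of Pol I is very unlikely to label Tpg detectably in ten minutes with 0.165 μM dCTP.

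A contaminating polymerase could more plausibly add dCMP to the template, since telomeric single strands fold into hairpins, and labelled DNA can run in the protein range of an SDS gel. To mislead me, that would need residual enzyme, a paired 3′ end with G as the next templating base, and coincidental migration with Tpg. Such a band should also persist when Tpg is omitted, so the planned controls would identify it.

If Tap has no catalytic activity, I therefore expect no radioactive band above background at Tpg's position in the complete reaction. Tpg will be there but unlabelled, and that region should look like the omission and duplex-template lanes.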